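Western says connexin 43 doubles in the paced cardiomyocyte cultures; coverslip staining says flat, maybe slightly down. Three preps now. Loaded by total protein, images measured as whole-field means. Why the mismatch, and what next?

My best bet is that whole-field means are hiding the increase. Connexin 43 sits in small, bright plaques, so the mean mostly reflects background and cell coverage. I would check these in order:

- Reanalyse your existing images. Confirm that plaques aren't saturated, subtract background, apply one threshold, and measure plaque area and integrated intensity per myocyte. If you took single planes, collect short z-stacks, with N-cadherin to mark junctions and alpha-actinin to mark myocytes.
- The assays may see different pools. Pacing can alter phosphorylation and trafficking, and some antibodies are sensitive to phosphorylation. Quantify all the bands around 40 to 46 kDa, and stain with an antibody against another epitope.
- Extraction may differ. Junctional plaques resist Triton, so redistribution can look like an increase in a cleared, mild lysate. Lyse directly in SDS buffer, or blot both supernatant and pellet.
- The cultures may differ. If coverslips and lysates come from separate wells, confirm that both follow the stimulus and have similar density.

For the next prep, pace the coverslips together, then fix half and lyse half. Run a lysate dilution series to check that the blot is linear. If the doubling holds in SDS lysates while plaques stay flat, look for intracellular accumulation, and use dye transfer to test whether coupling has changed.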